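Skimming a centrifuged suspension is meant to collect fat cells, which float when taken from tissue. Those grown from mouse marrow stromal cells can sink, however, probably because they hold too little lipid, so discarding the pellet loses them. Collecting from one location recovers only the cells whose properties put them there.

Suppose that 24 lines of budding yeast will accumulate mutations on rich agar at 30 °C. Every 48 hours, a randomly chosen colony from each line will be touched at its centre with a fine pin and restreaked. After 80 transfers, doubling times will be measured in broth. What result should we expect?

The pin, like the skimming pipette, collects by location, so it will favour any trait that goes with that location. The untouched outer colony is the discarded pellet. Mutation alone should slow average growth, but picking may add to the decline. In E. coli, lines repeatedly taken from the centre become slower-growing and more stress-tolerant than lines from the edge, probably because the interior starves. If yeast behaves similarly, we would blame mutation for too much.

That remains a suspicion, which parallel centre, edge and whole-colony lines, assayed for growth and heat survival, would test. For the main experiment, avoid letting position choose the founder. Take the isolated colony nearest a mark made before plating, lift all of it, and vortex it in 1 mL of sterile buffered saline until dispersed. Streak the next plate promptly from that mixture.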